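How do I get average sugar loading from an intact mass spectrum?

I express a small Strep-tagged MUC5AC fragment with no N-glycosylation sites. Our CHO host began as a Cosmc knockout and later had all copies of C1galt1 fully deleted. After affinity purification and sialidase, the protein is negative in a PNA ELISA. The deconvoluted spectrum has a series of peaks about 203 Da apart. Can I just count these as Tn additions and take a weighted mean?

Yes, you can. The detail that settles it is the second edit in your host. With only Cosmc gone, the cells would have lost a folding helper while keeping the gene for core 1 synthase. Protein from that kind of line sometimes carries a little Gal-GalNAc even when PNA shows nothing. Not everyone finds it, so if you ever return to the parent line, check for yourself by allowing Hex1HexNAc1. Your present cells have no C1galt1 left, so that route is closed.

For each peak, calculate n = (observed mass − unglycosylated protein mass) / 203.19. That divisor is for average masses, so use 203.0794 if your software reports monoisotopic values. Include the tag and any known processing in the protein mass, and n should fall close to a whole number.

Next, multiply each n by its peak intensity, add the products and divide by the total intensity. Report that as the mean number of GalNAc residues per molecule, together with the range. Call the mean approximate, because differently loaded molecules do not ionize equally well.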